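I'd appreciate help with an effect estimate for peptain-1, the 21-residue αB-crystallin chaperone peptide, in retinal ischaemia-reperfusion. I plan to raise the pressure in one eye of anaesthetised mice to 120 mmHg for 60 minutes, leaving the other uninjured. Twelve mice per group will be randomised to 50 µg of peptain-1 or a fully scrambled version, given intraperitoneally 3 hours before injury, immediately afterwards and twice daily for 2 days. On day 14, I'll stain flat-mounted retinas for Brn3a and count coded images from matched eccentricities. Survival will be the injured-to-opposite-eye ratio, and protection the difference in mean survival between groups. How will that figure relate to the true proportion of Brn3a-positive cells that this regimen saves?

The comparison depends first on the scrambled peptide being inactive. If it protected cells, the difference would understate the benefit by that amount. A near-identical variant might well retain chaperone activity, but full scrambling disrupts the pattern of hydrophobic and charged residues on which client binding depends. A substantial underestimate would require composition alone to provide much of the protection at a systemic dose of 50 µg, which is unlikely.

The supporting steps also have effects of their own. Anaesthesia and the accompanying cooling can lessen ischaemic injury, while cannulation and infusion cause some inflammation. Vehicle, peptide counterions and repeated injections add minor stresses. All are shared by the randomised groups, so they set the severity of the model without creating a treatment difference. The opposite eye receives systemic peptide and may show mild glial activation, but neither should appreciably change its ganglion cell number in two weeks.

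Staining raises the remaining concern, because stressed cells can lose Brn3a before dying. That matters most in the first few days. By day 14, about twelve days after the final dose, most of the loss has occurred and transient changes in expression should be small. Moreover, the quantity sought is itself Brn3a-positive cells. Fixation and flattening affect both retinas similarly, and matched eccentricities account for the density gradient.

The difference in mean survival should therefore be a fair estimate of the true proportion saved, within sampling error and without an important systematic bias. It is expressed as a share of the original Brn3a-positive population. For illustration, survival of 70% with peptain-1 and 40% with the scrambled peptide means that 30% of the original cells were saved, equivalent to half of those that would otherwise have been lost.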